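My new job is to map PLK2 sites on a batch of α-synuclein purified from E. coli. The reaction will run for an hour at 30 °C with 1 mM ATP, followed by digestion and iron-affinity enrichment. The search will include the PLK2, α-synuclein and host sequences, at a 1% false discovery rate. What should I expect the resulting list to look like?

Autophosphorylated PLK2 should not confuse things, since its sequence is in the search and its peptides will be assigned to it. The weaker point is that I would inspect the material only after treatment, using a method built to concentrate rare molecules. Such a method collects traces of any origin, and a confident identification tells me what a molecule is without telling me how it arose.

So I should expect real PLK2 targets, possibly mixed with sites that would have appeared without it. Bacterially made α-synuclein can give these, and they can make up as much as half of a list. Host phosphorylation, contaminating kinases and carryover are candidate sources, none established. The error would be to make PLK2 look less selective than it is. Experience varies between laboratories, so I cannot predict our share and will have to measure it.

I will set up three reactions with PLK2 and three with only substrate and ATP, all from this batch. One control is too few, because background is intermittent and a single run can miss about half of it. All six will receive β-casein before digestion and identical treatment afterwards, with controls injected first. For each site I will tabulate detections and extract normalised peak areas, even in runs without an identification. Sites consistently present with PLK2 and absent from controls count as kinase-dependent. Those found in both count only if the rise clearly exceeds replicate scatter.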